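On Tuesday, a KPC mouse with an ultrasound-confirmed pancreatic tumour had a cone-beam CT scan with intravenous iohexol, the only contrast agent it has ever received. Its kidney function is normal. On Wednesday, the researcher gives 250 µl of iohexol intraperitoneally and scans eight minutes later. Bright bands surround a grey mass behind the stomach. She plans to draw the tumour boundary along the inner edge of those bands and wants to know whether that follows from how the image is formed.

A voxel's attenuation is approximately the sum of two contributions:

μ = μ₀ + kC.

Here μ₀ is the native attenuation, C is the local iodine concentration, and k depends on the X-ray spectrum. Tumour and neighbouring organs have similar values of μ₀, so a visible boundary depends mainly on where the iodine is.

That iodine could come from either injection, which gives:

C = C(retained from Tuesday) + C(delivered on Wednesday).

The retained term matters when a mouse has received Fenestra LC. That liver agent slowly enters spontaneous KPC tumours despite their poor perfusion, producing bright patches at 24 hours and a bright border as late as six days. Although the evidence is only qualitative, a bright band in such a mouse could belong to the tumour itself.

This mouse has received only iohexol. Given intravenously, it clears rapidly without enhancing the tumour, so the retained term is effectively zero a day later. Wednesday's dose is still largely in the peritoneal fluid at eight minutes. It follows that the bands are fluid and the grey mass is tissue. Her planned boundary is right, and she can proceed normally.

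1. She matches the mass to the ultrasound, because the fluid outlines normal organs too.
2. She traces the inner edge of the bright bands on each slice, including all of the grey mass.
3. Where the mass touches an organ and no fluid separates them, she completes the outline from adjacent slices and the ultrasound.
4. She reviews the contour in all three planes. If she needs a volume, she multiplies the enclosed voxel count by the volume of one voxel.
5. At the next session, she repeats the injection and the eight-minute wait, since the outline fades within 30 to 60 minutes.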